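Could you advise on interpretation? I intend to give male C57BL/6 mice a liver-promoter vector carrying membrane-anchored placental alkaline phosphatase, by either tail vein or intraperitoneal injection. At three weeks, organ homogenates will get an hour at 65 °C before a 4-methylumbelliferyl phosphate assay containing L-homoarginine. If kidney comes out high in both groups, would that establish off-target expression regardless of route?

Both of your groups rely on a harsh treatment to clear away what was there beforehand, so that anything left can be called yours. Harsh treatments often have survivors, and an indiscriminate measurement counts them too. Irradiated soil is a good example: resistant bacteria can live through the dose, and their colonies may be credited to a strain added later.

Heat and homoarginine are your irradiation, and your substrate cannot tell resident phosphatase from the one you introduced. It happens that mouse kidney can retain a great deal of its own activity under these conditions, with no vector at all. That would raise both groups alike, so their agreement could persuade you of expression that doesn't exist.

I would read your result as probable background. To find out, add several saline-injected mice and process their kidneys in the same run, comparing activity per milligram of protein. Before homogenizing, fix a piece of each kidney for staining, whole and in sections, along with a known positive tissue. If saline and vector kidneys are similarly high and neither stains, exclude kidney from the specificity comparison and explain why. Report renal expression only for an excess over saline that staining or reporter mRNA supports. Without those controls, report kidney as unresolved.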